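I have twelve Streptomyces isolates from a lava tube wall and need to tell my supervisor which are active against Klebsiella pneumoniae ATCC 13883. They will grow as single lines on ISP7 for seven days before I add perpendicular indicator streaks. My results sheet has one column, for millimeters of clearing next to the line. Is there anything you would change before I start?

Yes, change the sheet. On ISP7, this strain grows close to some cave Streptomyces while being partly or fully inhibited farther along, so your single column would miss that activity.

Include an inactive isolate on a matching ISP7 plate, and swab everything from one 0.5 McFarland suspension. Compare each streak with that control right to its far end. Use columns for zone start, zone end, and absent or impaired growth. Give your supervisor every isolate with an inhibited zone, even where the clearing next to the line measures zero.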